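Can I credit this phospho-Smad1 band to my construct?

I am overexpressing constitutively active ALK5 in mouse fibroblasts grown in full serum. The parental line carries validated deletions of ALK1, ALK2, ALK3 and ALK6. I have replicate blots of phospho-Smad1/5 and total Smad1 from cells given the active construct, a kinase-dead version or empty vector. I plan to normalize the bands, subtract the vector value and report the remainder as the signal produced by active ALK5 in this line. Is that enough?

A hasty subtraction can understate a receptor's output, or even make it negative, when the control cells have BMP signaling of their own. The introduced receptor may tie up type II receptors that the native BMP type I receptors need. The difference between lanes then mixes new phosphorylation with lost endogenous phosphorylation, and you would investigate by supplying more of the shared receptor.

Your line lacks ALK1, ALK2, ALK3 and ALK6, though, and those are the four BMP type I receptors. Whatever BMP your serum contains, it has no working pathway for your construct to suppress. Your plan is sound.

Check that the exposures are in the linear range, divide each phospho-Smad1/5 value by its total Smad1 value, and subtract the vector ratio from the same blot. Report the mean difference and its spread across independent transfections. If the kinase-dead protein is expressed comparably and its lane resembles the vector lane, you can attribute the increase to ALK5 kinase activity in this line.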